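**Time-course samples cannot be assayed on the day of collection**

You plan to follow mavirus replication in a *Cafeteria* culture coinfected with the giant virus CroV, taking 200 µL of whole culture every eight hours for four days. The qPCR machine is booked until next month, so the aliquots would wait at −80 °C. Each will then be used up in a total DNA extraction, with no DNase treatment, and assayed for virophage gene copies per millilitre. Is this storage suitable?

Yes. Freezing becomes a problem when mavirus must later infect cells, because free particles lose all infectivity on freezing and thawing. An isolate needed for future infections is therefore banked as cloned host cells carrying the integrated virophage, and recovered with CroV.

Your aliquots are going entirely into DNA extraction. The assay counts target sequences whether or not they came from infectious particles. With no DNase step, it does not even require the DNA to be protected inside an intact capsid.

Mix the culture before each sampling, pipette the same volume into a labelled tube, and freeze it promptly. Include an uninfected culture as a negative control. Thaw each tube once and extract the whole aliquot, using the same procedure for every time point. Run the extracts alongside a standard curve and an extraction blank, then correct for the sample, elution and template volumes. Report the result as total virophage DNA copies per millilitre.

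Store the series at −80 °C as planned and assay it next month.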